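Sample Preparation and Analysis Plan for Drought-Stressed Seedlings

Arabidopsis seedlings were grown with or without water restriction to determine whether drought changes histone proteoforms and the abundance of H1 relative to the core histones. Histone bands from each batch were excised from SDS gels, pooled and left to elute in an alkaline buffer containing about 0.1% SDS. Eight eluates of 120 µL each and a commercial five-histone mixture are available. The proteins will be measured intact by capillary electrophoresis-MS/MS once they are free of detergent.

The choice of precipitant matters most. Adding acetone to an alkaline eluate favors H4 and can erase the H1 signal, which would invalidate our main ratio. It can also produce false proteoforms at +98 Da intervals, probably through base-driven acetone condensation. A colder or faster protocol offers no reliable protection. Trichloroacetic acid (TCA) will be used because it preserves H1 in a pellet that can be brought back into solution.

Each eluate will receive one-third of its volume, 40 µL, of 100% (w/v) TCA, drop by drop, to reach about 25%. Tubes will be inverted, held on ice for 30 minutes and spun for 10 minutes at 10,000 × g and 4 °C. The liquid will be removed carefully. Pellets will receive two 500 µL rinses of ice-cold acetone, each followed by 5 minutes at 16,000 × g and 4 °C. These rinses should carry less risk because the protein is now acidified.

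After 20 minutes of air-drying at room temperature, pellets will be taken up in 100 µL of LC-MS water and vacuum-dried. Only acetone-free material will be dissolved in 50 mM ammonium acetate, pH 9, in a volume suited to its protein content.

The evidence behind this choice is narrow and may not extend to plant extracts. The commercial mixture will therefore be processed first, at our own load and SDS concentration. A gel of input, eluate and final sample will show where each histone is lost, and an overall loss approaching half would be unsurprising. Seedling samples will proceed only if H1 remains detectable and no +98 Da series has appeared relative to the untreated mixture.

TCA has its own bias toward H1, so H4 recovery will receive particular attention. The corrected H1/H4 ratio will equal the measured ratio multiplied by H4 recovery and divided by H1 recovery, with other families treated likewise.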